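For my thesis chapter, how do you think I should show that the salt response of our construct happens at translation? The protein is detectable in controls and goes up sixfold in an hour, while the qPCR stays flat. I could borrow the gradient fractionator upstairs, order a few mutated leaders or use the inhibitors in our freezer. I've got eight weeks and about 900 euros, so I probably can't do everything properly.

I'd borrow the fractionator and add one cheap cycloheximide chase. Flat qPCR leaves protein stabilisation as your main competing explanation, and these experiments address both possibilities.

- In weeks 1 and 2, add about 100 µM cycloheximide with and without salt, and blot at 0, 15, 30, 60 and 120 minutes. Stabilisation alone would require a control half-life of roughly eight minutes or less to give sixfold in an hour, so a much longer one rules it out as the sole cause. Practise gradients meanwhile.
- In weeks 3 to 6, run 15 to 50% sucrose gradients on controls and samples salted for 30 minutes, with three biological replicates. Pool each into about six fractions, add spike-in RNA before extraction, and measure your transcript and a housekeeping one. Include one EDTA release control. A shift into heavier polysomes supports increased translation, especially as salt usually reduces overall loading.
- Keep weeks 7 and 8 for repeats and writing, and budget roughly 600 euros for reagents.

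Mutated leaders are better for locating the responsible element, so order one only if you have an obvious candidate, such as an upstream ORF. If gradients aren't working by week 4, swap in a neutral leader and compare salt responses transiently. Freeze spare material at every harvest so that a failed gradient only costs a day.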